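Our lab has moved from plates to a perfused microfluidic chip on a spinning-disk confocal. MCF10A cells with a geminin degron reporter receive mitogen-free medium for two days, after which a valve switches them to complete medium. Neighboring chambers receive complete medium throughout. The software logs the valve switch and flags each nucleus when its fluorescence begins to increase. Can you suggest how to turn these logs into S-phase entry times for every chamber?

The two days of mitogen-free perfusion are what matter here. In the first cycle after such treatment, MCF10A cells start accumulating the reporter roughly an hour before EdU incorporation is detectable. In your continuously fed chambers, the two should nearly coincide. Treating every flag as entry would therefore make only the switched chambers look early, however precise the valve timing is.

The hour is a rough guide from narrow evidence, and the gap depends on how onset is detected, so calibrate it on the chip.

1. Lock the flagging settings and image both kinds of chamber.
2. While many cells are entering S phase, perfuse EdU for 10–15 minutes, followed immediately by fixative.
3. Match stained nuclei to their logs. Pool them by flag-to-fixation time in 20–30 minute intervals, with more than 50 nuclei in each.
4. For each condition, read off the delay at which median EdU becomes persistently higher than in reporter-low G1 nuclei.

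Add the appropriate delay to each flag, and subtract the valve time for switched chambers. Confirm that the delay repeats between chips and is close to zero under continuous feeding.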